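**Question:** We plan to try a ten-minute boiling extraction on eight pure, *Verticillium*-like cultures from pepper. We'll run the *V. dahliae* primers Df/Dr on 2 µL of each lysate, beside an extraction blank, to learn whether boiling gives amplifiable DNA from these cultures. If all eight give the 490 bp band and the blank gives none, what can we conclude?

**Best answer:** You're using a supposedly specific marker on unidentified material, where other organisms may share it. That causes errors when the signal is turned into a name, because every responder is then counted as the target. With Df/Dr, the lookalike *Gibellulopsis nigrescens* can give the same band, so naming a culture requires an ITS sequence placed among trusted references.

Your question, though, is whether the lysates support PCR. A band from *G. nigrescens* would demonstrate that just as well as one from *V. dahliae*. Either way, template was released and inhibitors didn't stop the reaction, while the empty blank argues against DNA from your reagents.

Run it as planned. With that result, you can conclude that boiling gave amplifiable DNA from all eight cultures.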